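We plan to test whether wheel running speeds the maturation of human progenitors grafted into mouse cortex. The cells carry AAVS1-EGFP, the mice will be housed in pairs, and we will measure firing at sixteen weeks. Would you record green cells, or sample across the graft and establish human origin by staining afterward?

The first option trusts a genetic tool to work throughout the population you care about. Such tools often act unevenly, and unnoticed exceptions can shrink a real effect. In mouse retina, Rx-cre can delete a gene completely near the nose but patchily elsewhere, so counts from the wrong region make an essential gene seem partly dispensable.

Your exceptions would be neurons that stop glowing. Grafted human progenitors can silence EGFP during neuronal differentiation, and AAVS1 doesn't guarantee protection. The link to maturity is not firmly established, but if running advances cells and advanced cells go dark, you would discard your best responders and might conclude that exercise does nothing.

Take the second option in both groups. Include dim and nonfluorescent cells, record their brightness, fill them with a red dye, and confirm them with STEM121 and MAP2. Also select human neurons in sections without viewing EGFP, then score their native fluorescence. Compare the visible fraction between runners and controls, animal by animal, before interpreting any difference in firing.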